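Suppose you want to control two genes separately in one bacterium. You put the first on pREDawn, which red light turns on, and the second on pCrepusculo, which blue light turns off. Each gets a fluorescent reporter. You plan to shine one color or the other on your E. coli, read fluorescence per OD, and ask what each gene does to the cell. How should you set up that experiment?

You would naturally assume that changing red changes only the first gene. Yet the blue circuit's reporter is dimmer without red than with it, so you could credit gene one with gene two's work. That is known in strain CmpX13, with YPet on pREDawn and DsRed on pCrepusculo. Elsewhere, you need to check.

Why does it happen? Perhaps the cI repressor in pREDawn's inverter, most abundant without red, suppresses the neighbor. Perhaps heavy expression under red alters growth or plasmid copy number. Neither account is proven.

Happily, the choice is the same either way. Use pREDusk, which has no inverter, and each reporter answers to its own color. Keep blue moderate, since very strong blue may trip the red circuit. You pay twice: red now means off, and peak output falls roughly sevenfold.

Next, cross several red intensities with several blue ones, from zero to your working maximum, and read both reporters everywhere. That reveals interference, though not its cause. If you really need pREDawn, make it pass this grid in triplicate. Otherwise, build with pREDusk.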